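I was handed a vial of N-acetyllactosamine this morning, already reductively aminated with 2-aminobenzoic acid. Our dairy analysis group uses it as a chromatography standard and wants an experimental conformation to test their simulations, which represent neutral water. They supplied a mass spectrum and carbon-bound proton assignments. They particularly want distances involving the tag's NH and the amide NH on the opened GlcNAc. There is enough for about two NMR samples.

I need both NH signals at once, so pH comes first. My instinct is 7.5 to 8, on the assumption that the amide will disappear past 9. But that assumption comes from generic constants. The balance lies at pH = [pKw + log10(kA/kB)]/2, and I know neither the aniline's acid-catalyzed kA nor the amide's base-catalyzed kB. Being tenfold wrong on each could cost me a unit.

For the same linker on hyaluronan, 9.4 is the value to try, probably because the aniline keeps exchanging through protonation while the amide holds up. One compound is thin support, and mine has a different linkage, so I will measure it.

I will titrate one sample, in 95% H2O and 5% D2O, from 6 to about 10 at the NOESY temperature, with finer increments after 8.5. Whichever 1D spectrum shows the fainter NH best sets my pH.

The second sample stays at pH 6 for comparing proton and carbon shifts. If they agree, I can reasonably offer an ensemble, fitted to NOEs and three-bond couplings, for their neutral simulations. If they diverge, I must say that it may apply only in alkali.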